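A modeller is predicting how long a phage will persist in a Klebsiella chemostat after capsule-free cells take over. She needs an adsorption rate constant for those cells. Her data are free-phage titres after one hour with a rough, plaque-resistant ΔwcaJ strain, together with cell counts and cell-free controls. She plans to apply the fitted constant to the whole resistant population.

Start with what removes phage. At constant cell density B, with no progeny, free phage P follows dP/dt = −kBP. Therefore k = −ln(F)/(Bt), where F is the free titre divided by the time-matched cell-free titre.

Independent binding routes add, so approximately k = k(other receptors) + k(residual polymer). Treating the fit as capsule-free sets the second term to zero. Roughness cannot justify this, because even ΔwcaJ cells may keep large polysaccharide. Such cells can remove most phage in an hour while similar-looking mutants remove almost none, so k could be wrong by tenfold or more.

Separating the terms requires strains that differ in polymer:

1. Extract polysaccharide from equal numbers of parent cells and at least two different capsule mutants. Compare sizes by 12% SDS-PAGE with alcian blue.
2. Measure each mutant's F at 10 and 60 minutes at matched density.
3. Fit the capsule-free constant using mutants without detectable large polymer, and model the others separately.

The polymer's link to binding is correlational, and findings elsewhere are mixed. She should check whether a capsule-specific depolymerase removes both the band and the binding.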